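Can a host bias an assay before it begins? A kinase substrate made in E. coli may already bear phosphate, probably added by the bacterium. Unless measured beforehand, that phosphate inflates apparent activity and shrinks differences between treatments. Any routine host can similarly leave its own mark on a readout.

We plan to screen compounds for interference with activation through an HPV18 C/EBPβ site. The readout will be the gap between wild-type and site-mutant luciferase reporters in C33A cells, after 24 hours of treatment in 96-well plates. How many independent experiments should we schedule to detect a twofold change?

The calculation presumes that an untested stock behaves typically, so its quirks would be attributed to the compounds. Like the bacterium, C33A may narrow the window, but no baseline correction restores absent activation. Real inhibitors would be missed.

The mutation can lower activity about fourfold in HeLa yet hardly at all in C33A, possibly owing to deficient BRM and BRG1 coactivators. Experience varies among labs, so check before scheduling.

1. Pilot both reporters, untreated, in both lines.
2. Choose cells with a clear gap. Stimulation by overexpressed C/EBPβ does not count.
3. In those cells, estimate s, the standard deviation of log2(mutant/wild type).
4. For 80% power at the 5% level, start from n = 8(s/d)² + 2, with d = 1 for twofold, allowing more if treated and untreated ratios vary independently.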